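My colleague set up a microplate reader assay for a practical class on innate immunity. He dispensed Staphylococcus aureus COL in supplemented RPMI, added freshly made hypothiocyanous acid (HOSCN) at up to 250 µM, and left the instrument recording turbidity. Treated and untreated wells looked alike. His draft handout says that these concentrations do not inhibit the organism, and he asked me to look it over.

The conclusion needs testing in LB. Although broth seems likelier to quench HOSCN, COL is more sensitive there, with about 135–250 µM typically pausing growth for one to two hours. Little effect is expected in RPMI, for reasons still unknown. He should put both media on one plate at matched cell density, add 250 µM from a single batch or an equal volume of buffer, and read for four hours. If only LB stalls, he should use LB and retitrate for his wells. If neither stalls, he should check the stock.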